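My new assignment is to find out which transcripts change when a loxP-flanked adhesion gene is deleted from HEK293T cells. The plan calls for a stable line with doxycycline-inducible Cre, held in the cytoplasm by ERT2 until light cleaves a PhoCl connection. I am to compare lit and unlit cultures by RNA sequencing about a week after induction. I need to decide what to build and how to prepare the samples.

An expression difference due to this deletion arises only after light frees Cre and Cre excises the gene. If excision fails, I could sequence two intact cultures and wrongly call the gene unimportant.

That makes the cage my main decision. Putting PhoCl and ERT2 at both ends looks safest, but in stable, inducible HEK293T cells it can photoconvert with no detectable recombination. Too few molecules breaking at both sites is one untested explanation. I'll build Cre-PhoCl-ERT2-ERT2, which works in these cells, keeping all of Cre and leaving its N-terminus free. One break then removes both anchors.

The price is deletion in my unlit controls. With high expression, light gives at most about twice the dark recombination, which would blur my comparison. I'll sort low expressers before adding a recombination reporter, then try 2 and 10 nM doxycycline. Less protein also means fewer light-induced deletions, so I need to watch the yield.

I'll score switching five to six days after induction, confirm excision at the gene itself, and sequence at a dose that gives enough deleted cells well above the dark level.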